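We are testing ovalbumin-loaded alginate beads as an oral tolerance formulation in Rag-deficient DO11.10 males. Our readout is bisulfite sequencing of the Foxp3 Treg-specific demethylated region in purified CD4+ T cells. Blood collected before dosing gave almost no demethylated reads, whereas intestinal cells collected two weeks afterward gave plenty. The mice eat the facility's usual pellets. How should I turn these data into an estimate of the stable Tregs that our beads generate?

You need intestinal DNA from undosed littermates before making that estimate. Comparing gut with blood confounds treatment with location. Even without ovalbumin, these mice can carry proportionally more Tregs among gut CD4+ T cells than wild type, while the thymus makes essentially none and the spleen contains few. Those cells can be as demethylated as thymic Tregs, so your assay would count them too.

1. Assay each intestinal compartment you study, along with spleen and thymus, in undosed transgenic and wild-type males. This background rests on limited evidence and labs disagree about it, so find out what your facility has.

2. Give loaded or empty beads to mice on the usual pellets and to mice on purified casein diet, ideally from before weaning. The background tends to fall on purified food but persists, so both diets need controls.

3. For each tissue and diet, subtract the mean demethylated fraction with empty beads from that with loaded beads. This is the main correction.

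4. Multiply each mouse's fraction by its CD4+ T cell count to approximate Treg numbers, and repeat the subtraction. Percentages can mislead when T cells are scarce.

5. Follow up any control signal by cytometry. Look for Foxp3+ cells that bear the transgenic receptor, are lacking in thymus and are fewer on purified food. Adding Helios or Neuropilin-1 will not reveal their origin, since both can look thymic here, and CD101 is merely suggestive.

6. To show that the beads create Tregs, transfer sorted naive Foxp3-negative cells into congenically marked hosts, dose them, and assay the recovered donor cells. An increase in intact mice could reflect multiplication of residents.

7. Finish with an ovalbumin challenge in both bead groups, because demethylated cells can be present in an animal that is not tolerant.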